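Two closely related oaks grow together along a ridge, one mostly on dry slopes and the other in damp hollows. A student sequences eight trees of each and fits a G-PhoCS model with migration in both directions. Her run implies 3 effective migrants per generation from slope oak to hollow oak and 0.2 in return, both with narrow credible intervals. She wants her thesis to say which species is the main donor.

**1. Can she name the slope oak as the donor?**

Not yet. Once either rate passes roughly 1, rerunning G-PhoCS can change the amounts and reverse their order, so even the 0.2 is doubtful. Nearly panmictic populations probably preserve little trace of direction. Narrow intervals describe only the explanation that her chain settled on.

**2. What would justify naming one?**

She needs agreement among three or more differently seeded chains, each converted as Nm = M × θ(recipient) / 4, with M and θ the mutation-scaled migration rate and population size. She also needs simulations matching her oaks' population sizes, split time and sampling, under one-way and balanced migration from Nm = 0.01 to 10. Repeated analyses with her settings should identify true donors and find no false donor under balanced exchange. This also tests the threshold, which is only approximate.

**3. What should the thesis say otherwise?**

It should report high gene flow of undetermined direction and uncertain size, list each run without merging conflicting ones, and add independent evidence such as ancestry tracts.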